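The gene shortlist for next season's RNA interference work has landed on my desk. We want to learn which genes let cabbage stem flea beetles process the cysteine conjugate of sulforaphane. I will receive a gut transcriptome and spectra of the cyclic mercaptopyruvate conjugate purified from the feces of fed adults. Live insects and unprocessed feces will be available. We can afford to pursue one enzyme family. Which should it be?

Aminotransferases are tempting, but I could spend the whole budget on a reaction I haven't demonstrated. A 4-amino analogue in these feces retains the cysteine nitrogen and partly changes into the mercaptopyruvate conjugate during purification. With that share unmeasured, the spectra cannot choose a family.

I will first compare crude extract with a precursor-free diet control by LC-MS, looking for [M−H]− 295.025 ahead of 296.009 on reversed phase. Not seeing it wouldn't exclude earlier conversion. If I see it, I will feed [¹³C₃,¹⁵N]cysteine conjugate and check for a four-dalton gain in the analogue against three in the other product. Both land at m/z 299, so retention time must identify them.

Even retained nitrogen won't justify switching to oxidases. Oxidation is only a possible source of the analogue, and transamination could run beside it. I will start by testing whether tissue extracts need a keto acid or oxygen for each product, remembering that oxidation doesn't always need oxygen. No RNA gets ordered until an assay separates the routes.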